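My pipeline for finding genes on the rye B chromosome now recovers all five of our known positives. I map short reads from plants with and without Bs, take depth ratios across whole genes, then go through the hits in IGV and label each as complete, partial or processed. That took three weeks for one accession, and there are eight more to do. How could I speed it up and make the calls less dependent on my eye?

I'd turn what you look for in IGV into a few measurements per gene, assign labels by rule, and inspect only the ambiguous cases. The main change is to measure exons and introns separately, because whole-gene averages dilute partial and processed copies and may be losing some altogether.

Run mosdepth over the exons and introns of every gene, masking repeats and normalising each plant to single-copy A chromosome genes. Then calculate the ratios with and without Bs. Count exon to exon junction reads as well, by realigning reads from candidate loci with STAR or HISAT2.

One copy per B in a diploid with two Bs should give a ratio near 2, so 1.5 is a reasonable starting threshold for a gain. Adjust that for B number, then try these rules:

- Call a gene complete when at least 90% of its callable length is gained, including introns.
- Call it partial when a contiguous stretch of exons and introns is gained and the rest stays near 1.
- Call it processed when exons are gained, introns stay near 1, and at least three junction reads appear only in B plants.
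- Without those junctions, label an exon-only gain "exons amplified, structure unresolved". A complete copy gives the same depth pattern if its introns have diverged too far for short reads to align.
- Send it for review when evidence conflicts or too little is mappable. Single-exon genes belong here too, since depth can't show whether they were processed.

Your three weeks of labels make a good benchmark, once you've rechecked any processed calls made on depth alone. Tune on two thirds, test on the remainder, and check that the five positives survive. Relabel about 30 genes blind as well, to see how consistent your own calls are.

Then freeze the thresholds and run all nine accessions through Snakemake or Nextflow. Use IGV batch snapshots for the review group and a random 5% of confident calls, since flipping through images is much quicker than navigating.

If exon ratios are too noisy, segment 500 bp windows with DNAcopy to find the partial copies. For important genes that are unresolved or have several kinds of copy superimposed, long reads from one B plant are the better route. Use a genomic aligner to reveal diverged introns, then a separate splice-aware pass with GMAP, since standard settings can miss processed copies.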